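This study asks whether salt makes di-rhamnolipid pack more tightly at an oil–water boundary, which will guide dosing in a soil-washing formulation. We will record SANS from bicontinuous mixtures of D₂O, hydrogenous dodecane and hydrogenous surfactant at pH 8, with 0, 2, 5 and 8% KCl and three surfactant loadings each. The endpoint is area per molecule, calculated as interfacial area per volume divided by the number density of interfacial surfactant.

The usual approach fits I = Kq⁻⁴exp(−q²t²) to every tail and converts K to area. However, excess scattering, probably from the sugar headgroups, can lower t and inflate S/V. Because it is strongest without salt, it could masquerade as salt-induced tightening.

We will therefore screen each curve before calculating molecular areas.

1. We will obtain the period d from a separate Teubner–Strey peak fit.
2. After subtracting an independently constrained background, we will plot q⁴exp(q²t²)I. A shoulder surviving plausible changes in background and t disqualifies the tail, and we will not narrow the window.
3. We will calculate S/V = πφ(1−φ)K/Q, using a consistently treated Q = ∫q²I dq and the oil fraction φ of oil plus water.
4. We will flag (d/2)(S/V)/[φ(1−φ)] well above 6–7, and check that unshouldered samples give a log–log slope of −1 for d against S/V.

Curves with plateaus will yield apparent molecular areas only, and the others will yield none. Since the bias lacks independent calibration, we will claim tighter packing only if the model-dependent estimate 14φ(1−φ)/d also supports it.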